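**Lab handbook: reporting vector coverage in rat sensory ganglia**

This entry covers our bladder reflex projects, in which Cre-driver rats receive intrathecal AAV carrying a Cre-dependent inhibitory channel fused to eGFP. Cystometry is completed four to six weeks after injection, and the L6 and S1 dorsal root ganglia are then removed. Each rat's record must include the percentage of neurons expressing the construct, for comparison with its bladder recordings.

1. **Make amplified in situ hybridisation the primary readout.** A channel fusion can be bright in culture yet too sparse in ganglia to score with antibodies. Missed cells would lower the percentage and blur its relationship with cystometry. Detecting mRNA avoids dependence on protein abundance.
2. **Inject Cre-negative littermates with the same vector and dose.** They reveal Cre-independent leak, which uninjected rats cannot do.
3. **Order reagents before culling.** You need an RNAscope kit, an eGFP probe, a negative-control probe and a rat positive-control probe. Check the tag sequence, because recoding can spoil the match.
4. **Cut fixed cryosections under RNase-free conditions.** Degraded RNA produces false negatives.
5. **Apply hydrogen peroxide and protease, then hybridise for two hours at 40°C.** Pretreatment quenches endogenous peroxidase and gives probes access. Run both controls identically on matching sections to establish background and RNA quality.
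6. **Amplify, develop with a tyramide fluorophore or Fast Red, and add a neuronal costain.** The costain identifies the cells belonging in the denominator.
7. **Outline neurons and measure intensity at fixed imaging settings.** Count those above the negative-probe mean plus two standard deviations. This ties the decision to measured background.
8. **Divide positives by all neurons scored.** Sample roughly 300 or more per rat to limit sampling noise, and report the Cre-negative fraction alongside.
9. **Check targeting.** Compare positives with the expected cell sizes or a Cre reporter, and probe the spinal cord, since spread could also affect the reflex.
10. **Record the value as the percentage containing transgene mRNA.** Transcript does not prove channel function.

The caution about antibodies comes from qualitative experience with tagged GluCl in mice, and any undercount in rats is unmeasured. Immunostaining is fine for abundant reporters. For a weak fusion, first show in injected tissue that it yields clearly distinct positives and matches hybridisation on adjacent sections.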